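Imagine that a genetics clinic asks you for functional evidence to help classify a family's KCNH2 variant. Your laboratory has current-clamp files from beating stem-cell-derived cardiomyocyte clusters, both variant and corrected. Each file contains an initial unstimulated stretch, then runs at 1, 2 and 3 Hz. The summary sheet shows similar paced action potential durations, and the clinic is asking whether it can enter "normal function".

Before you answer, analyse those unstimulated stretches. Pacing can erase a real difference, probably because the stimulus comes before the lines' diastolic voltages separate. Average ten or more consecutive stable beats for duration, take-off voltage and upstroke velocity. If variant action potentials last longer at comparable cycle lengths, "normal function" would mislead the clinic. Among the paced runs, favour 1 Hz and count the dropouts, since faster driving tends to lose the longest action potentials. We don't know how large this masking generally is, so give the clinic both comparisons.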